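Surface-marker gating is supposed to separate dendritic cells from other immune cells. In mouse colon, the standard rule also admits unusual macrophages, which lack the marker used to exclude their kind. Their gene expression is then attributed to dendritic cells.

Sequence typing is supposed to recognise a bacterial strain given to mice. It reads just seven genes, so resident bacteria can match, making failed colonisation look successful. In each case, an identifier meets a population that it cannot distinguish from its target.

**Exercise**

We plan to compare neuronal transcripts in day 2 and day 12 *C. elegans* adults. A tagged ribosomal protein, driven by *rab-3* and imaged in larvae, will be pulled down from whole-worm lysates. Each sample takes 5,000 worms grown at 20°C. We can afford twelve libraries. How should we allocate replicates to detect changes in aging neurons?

**Solution**

Before allocating anything, notice that one tag decides what is collected, in a state where its distribution is unknown. Any additional population carrying it will enter every replicate, so replication only makes the mistake more convincing.

The promoter corresponds to the gate or sequence type, and newly tagged tissue to the macrophages or residents. Its transcripts would appear to rise in old neurons. Screening at the outset helps with resident bacteria, but would miss a population that joins later.

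Transgenes driven by *rab-3* can express in the intestine from about adult day 5, so neuronal specificity in young worms does not establish it in old ones. Whether this construct does so needs testing. First image the tag on days 2, 5 and 12, especially in the posterior gut, against age-matched nontransgenic worms. Then test pilot pull-downs for intestinal transcripts above untagged background. If both checks are clean, allocate six independent cultures per age. Otherwise, validate another promoter through day 12 before sequencing.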